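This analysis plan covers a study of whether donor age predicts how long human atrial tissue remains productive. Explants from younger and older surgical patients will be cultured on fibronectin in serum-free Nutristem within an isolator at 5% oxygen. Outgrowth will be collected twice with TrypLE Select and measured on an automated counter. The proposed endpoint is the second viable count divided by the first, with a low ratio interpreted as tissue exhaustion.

The endpoint requires a handling step between collections. With refeeding alone, atrial explants under these conditions yield normally once and then very poorly, although cells may still be leaving the tissue. Low ratios in either age group could therefore reflect failed attachment and be misread as exhaustion. The likely explanation is that digestion removes the coating and serum-free medium does not restore it.

Immediately after the first collection, every dish will receive 10 µg/mL fibronectin in saline for 30 minutes. The solution will then be replaced with complete serum-free medium. This produces a robust second harvest, and it will be applied regardless of how well the first outgrowth attached. Both age groups will be harvested after the same interval.

The size of the gain is not established, so the analysis will not assume that a productive specimen returns to its first count. Aggregates and bare plastic will be recorded as signs of possible poor adhesion, and will not justify discarding a specimen. The age comparison will use ratios from dishes that have all been recoated.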